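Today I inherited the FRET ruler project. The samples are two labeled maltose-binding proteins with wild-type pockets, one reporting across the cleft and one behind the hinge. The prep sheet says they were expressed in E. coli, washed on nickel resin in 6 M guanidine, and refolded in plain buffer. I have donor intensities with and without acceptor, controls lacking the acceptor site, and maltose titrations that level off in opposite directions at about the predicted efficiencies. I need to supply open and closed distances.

These signals arise because maltose draws the two lobes together, bringing the cleft probes closer while separating those behind the hinge. My question is whether the starting sample was really empty.

I would doubt that for a wild-type pocket purified from mammalian cells. Such protein can arrive closed, apparently with a host ligand that washing does not remove, and then I would want W340A and 10 mM maltose. But this bacterial material was washed while unfolded, leaving no pocket to carry anything through. The titrations also show the full switch. I have no reason to mutate it.

I will assign plain buffer to the open structure and the plateau to the closed one. With a Kd near 2 µM, 200 µM maltose gives about 99% occupancy. I will divide each with-acceptor/without-acceptor ratio by its control ratio and subtract from one for E. Then I will find the mean distance by averaging 1/[1 + (r/R₀)⁶] over a Gaussian, assuming an 8 Å full width at half maximum and checking 6–9 Å.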